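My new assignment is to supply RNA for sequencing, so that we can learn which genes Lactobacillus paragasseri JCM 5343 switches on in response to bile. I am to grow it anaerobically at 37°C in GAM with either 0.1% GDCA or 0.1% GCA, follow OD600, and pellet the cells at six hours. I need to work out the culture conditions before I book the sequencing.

I need broth that I can pellet cells from, and 0.1% GDCA may gradually solidify GAM, although that rests on anecdote. GCA is usable at 0.1%. I will incubate 0, 0.05% and 0.1% GDCA and 0.1% GCA, with and without cells, tilting hourly for six hours. If I halve GDCA, I must report that expression differences could reflect dose as well as salt. MRS agar would allow higher doses, but would give a growth endpoint instead of my timed harvest. I will use 0.05% unless 0.1% stays fluid, and go lower if both thicken.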